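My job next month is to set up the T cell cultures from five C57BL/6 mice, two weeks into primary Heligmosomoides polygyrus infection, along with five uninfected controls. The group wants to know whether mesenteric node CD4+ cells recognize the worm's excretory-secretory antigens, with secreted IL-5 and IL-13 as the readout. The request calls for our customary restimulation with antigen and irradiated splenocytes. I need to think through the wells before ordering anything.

These donors make me pause. When CD4+ cells from such mice are used to grow ST2+, tissue-resident-like Th2 cells, anti-CD3/CD28 reduces both the fraction and the total obtained, and the right culture is IL-2 plus IL-33 without it. Since those antibodies mimic antigen, should I avoid stimulation here?

No, because the question is what the cells recognize. Nobody needs an ST2+ population at the end, so I have no such yield to protect. A response to IL-33 would tell me nothing about specificity. Antigen presented to the T cell receptor is the very thing being tested.

My steps will be these.

1. I will purify CD4+ cells from each mouse's mesenteric nodes, keeping the animals separate so that each is a biological replicate.

2. I will prepare irradiated, T cell-depleted splenocytes from uninfected C57BL/6 mice. These provide matched presenting cells that have not met the worm.

3. I will combine fixed numbers of T cells and presenting cells in complete RPMI, and add a short dilution series of parasite antigen around our usual working concentration.

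4. For every donor, I will include wells with no antigen and wells with an irrelevant protein. Presenting cells with antigen but no T cells will show any background from the splenocytes.

5. I will put anti-CD3/CD28 in separate positive-control wells to confirm that the cells can respond. IL-33 stays out of the plate, since it can drive these cytokines without antigen.

6. After about three days, I will collect supernatants and measure IL-5 and IL-13 by ELISA.

7. I will subtract each mouse's no-antigen value and compare the infected group with the controls. Secretion that depends on both parasite antigen and prior infection is my evidence of recall.

The customary assay fits the question, so I will order the ELISA reagents and run it as requested.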